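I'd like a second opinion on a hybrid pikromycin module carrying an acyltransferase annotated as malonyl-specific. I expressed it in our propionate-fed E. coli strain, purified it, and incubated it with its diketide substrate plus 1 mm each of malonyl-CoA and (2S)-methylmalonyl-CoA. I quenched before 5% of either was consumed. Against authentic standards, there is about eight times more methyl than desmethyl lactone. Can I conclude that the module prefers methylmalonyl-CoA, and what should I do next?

Your purified module met both extender units at equal, known concentrations, and neither ran down. That makes the straightforward reading the right one.

Excess methyl product can mislead when it is made inside propionate-fed E. coli, where methylmalonyl-CoA is boosted and malonyl-CoA is scarce. There you would add MatC and MatB and feed malonate before judging the domain. Your cells only supplied the protein, and their metabolites were left behind during purification, so changing the host would add nothing.

Use desmethyl/methyl ≈ S × [malonyl-CoA]/[methylmalonyl-CoA], where S is the module's selectivity. Your substrate ratio is one, so S is about one eighth. Report a roughly eightfold preference for methylmalonyl-CoA under these conditions, with the variation between replicates.

That value describes the whole module and does not tell you which step is responsible. Carry on with ordinary troubleshooting. Recheck the donor domain's annotation, confirm that the protein is intact and well folded, and consider whether the ketosynthase or later steps disfavour the desmethyl route. Then try other junctions or another donor in the same assay.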